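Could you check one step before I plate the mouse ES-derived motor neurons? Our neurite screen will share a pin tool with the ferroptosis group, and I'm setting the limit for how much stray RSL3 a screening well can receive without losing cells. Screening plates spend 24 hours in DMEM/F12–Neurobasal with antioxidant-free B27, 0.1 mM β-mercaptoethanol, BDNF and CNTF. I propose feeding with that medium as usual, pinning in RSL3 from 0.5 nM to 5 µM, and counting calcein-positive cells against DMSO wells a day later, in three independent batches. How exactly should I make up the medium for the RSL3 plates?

The limit I want is the dose that kills neurons in an actual screening well, so I need to ask whether anything in this medium would make the test misrepresent that well.

The β-mercaptoethanol catches my eye first. At 0.1 mM it is in twentyfold excess over the top RSL3 dose and 200,000-fold over the bottom one, and RSL3 is a thiol-reactive chloroacetamide. But with a pKa near 9.6, less than one percent is thiolate, which is under a micromolar. Chloroacetamides react sluggishly at that concentration, so entry into cells should easily outrun quenching. Mercaptoethanol also helps cystine uptake and could raise the lethal dose by supporting glutathione (though labs' results on protection against RSL3 are mixed), while albumin in B27 may bind some compound. Stray RSL3 will meet those same protections during the screen, though, so removing them would give me a limit for the wrong conditions.

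Vitamin E in ordinary B27 could suppress ferroptosis strongly, but the antioxidant-free version is already specified for both sets of plates. The exposure also matches at 24 hours. As for range, a pin delivering roughly 50 nL into 50 µL dilutes a thousandfold, so 0.01 to 1 percent carryover from a 10 mM stock would give about 1 to 100 nM. The proposed series covers that comfortably, and three batches with their own DMSO controls should show how much sensitivity varies.

I'm confident the plan is sound. I would make the medium exactly as for the screen, with DMEM/F12 and Neurobasal in the usual ratio, antioxidant-free B27, 0.1 mM β-mercaptoethanol, and the usual BDNF and CNTF, adding and omitting nothing, and go ahead with plating.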